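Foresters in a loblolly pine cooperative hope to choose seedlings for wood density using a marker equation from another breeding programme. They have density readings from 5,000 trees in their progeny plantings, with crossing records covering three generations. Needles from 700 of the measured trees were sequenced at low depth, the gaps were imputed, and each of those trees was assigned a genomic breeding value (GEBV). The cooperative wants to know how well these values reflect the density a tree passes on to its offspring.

Question 1. A forester proposes a two-trait model with no GEBV residual, because soil and weather cannot alter a DNA score. What has been overlooked?

Answer. The residual holds whatever fails to follow the recorded pedigree, including the effects of imputation errors, stray pollen and mislabelled needles. Such errors can leave a GEBV with a heritability of one half or less. Treating independent noise as genetic shrinks the genetic correlation by roughly the square root of that heritability, so at one half a true 0.6 would appear near 0.4. Wrong parentage can also create a positive residual covariance, and omitting it should inflate the correlation. The two biases cannot be trusted to cancel.

Question 2. How should accuracy be estimated?

Answer. Discard records from any training trees, but keep unsequenced relatives and all three generations. Fit GEBV = mean + tree + residual, and review parentage, labels and imputation if heritability is clearly short of one.

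Next, use REML to fit this jointly with density = site and block effects + tree + residual. Assign the additive tree effects covariance G ⊗ A, with G unstructured and A the pedigree relationship matrix. Above all, estimate both residual variances and their covariance, which is needed because 700 trees have both observations. Begin with the univariate variances and small covariances, placing at least 5% of GEBV variance in its residual. Constrain the matrices only to be positive definite.

Accuracy equals cov(a,g)/√[var(a) × var(g)], where a and g are the additive effects for density and GEBV.

Question 3. How should the result be checked and presented?

Answer. The size of the bias is a theoretical expectation, so refit with the GEBV residual near zero and no residual covariance to see how much it matters. Adopt that version only if the free residual converges to zero. Present accuracy alongside GEBV heritability and both standard errors. With a few thousand phenotypes, accuracy may have a standard error of 0.15 or more, and no residual structure will repair poor genotypes.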